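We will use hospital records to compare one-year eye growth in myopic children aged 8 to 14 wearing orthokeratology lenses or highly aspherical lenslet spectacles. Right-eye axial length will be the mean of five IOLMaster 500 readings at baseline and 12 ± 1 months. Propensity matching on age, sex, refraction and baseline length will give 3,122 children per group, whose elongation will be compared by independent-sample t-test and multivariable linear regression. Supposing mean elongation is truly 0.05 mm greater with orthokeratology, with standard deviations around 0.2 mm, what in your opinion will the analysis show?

I begin with the precision. With 3,122 children per group and standard deviations of 0.2 mm, the standard error of the difference is 0.2 times the square root of 2/3,122, or about 0.005 mm. A difference of 0.05 mm is therefore nearly ten standard errors. Ignoring the pairing in an independent-sample test will, if anything, be slightly conservative.

Could the measurement conceal it? Orthokeratology thins the central corneal epithelium by roughly 0.01 to 0.02 mm, and the IOLMaster includes the cornea in axial length. If the supposed 0.05 mm refers to underlying growth and baseline precedes fitting, the recorded difference could be nearer 0.03 to 0.04 mm. Choroidal thickening could trim it further, although both treatments can cause that. The combined offset would have to reach about 0.04 mm to remove significance, which is more than I would expect. If 0.05 mm already describes the measured change, there is nothing to subtract.

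I also consider unmatched influences such as parental myopia or earlier progression. They could shift a records-based estimate and limit causal claims, but nothing given suggests a bias of the size and direction needed to cancel this difference, and age, a major predictor of growth, is matched.

I expect the analysis to show significantly greater elongation with orthokeratology, at about 0.05 mm with a 95% interval of roughly 0.04 to 0.06 mm, a t statistic near 10 and p far below 0.001. Regression should give a similar coefficient with slightly better precision. Corneal thinning may reduce the estimate somewhat without changing that conclusion. The effect is clinically modest, about a quarter of a standard deviation or roughly 0.1 dioptre over the year.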